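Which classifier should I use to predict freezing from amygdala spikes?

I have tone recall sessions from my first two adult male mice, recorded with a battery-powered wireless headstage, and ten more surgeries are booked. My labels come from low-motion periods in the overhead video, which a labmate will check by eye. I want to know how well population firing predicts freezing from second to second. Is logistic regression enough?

Any classifier trained now might learn rest as well as freezing. Even adult males can prop a wireless headstage against the floor or wall, and your labmate cannot tell which state that posture represents.

Before more surgeries, film habituated, unconditioned mice from the side for whole sessions, with and without the headstage. If it causes propping or extra immobility, lighten or counterbalance it and retest. Once posture is normal, logistic regression is a reasonable start. If ambiguity stays common, drop the decoder, analyze tone responses, and measure freezing in separate, unequipped mice.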